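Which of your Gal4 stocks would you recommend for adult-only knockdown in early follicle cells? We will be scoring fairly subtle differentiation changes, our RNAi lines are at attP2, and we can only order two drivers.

I'd order 109-30-Gal4 and traffic jam-Gal4 (tj-Gal4), and use each with tub-Gal80ts. Make 109-30 your main driver, since it is fairly restricted to the early follicle lineage, from the stem cell region through young egg chambers. The tj driver gives a strong second test, but also expresses in escort cells and older follicle cells, so a phenotype seen only with tj could originate there.

Neither is adult-specific alone. Check current stock listings for versions already carrying Gal80ts, or borrow a third-chromosome tub-Gal80ts, which is easy to combine because both drivers are on the second. Your attP2 lines, on the third, then come in with one cross.

Raise the crosses at 18°C, shift young adults to 29°C for 7 to 10 days, and keep them with males and fresh wet yeast. Extend to 14 days if the protein is stable. Without Gal80ts, the same shift reduces developmental knockdown but won't eliminate it.

For subtle phenotypes, score blind against the same driver crossed to mCherry or luciferase RNAi at attP2, shifted in parallel, because 29°C itself affects oogenesis. Keep 109-30 heterozygous in both groups, since it is an insertion allele of sickie, which restrains follicle stem cell differentiation. One impaired copy might enhance a subtle phenotype, so check hits with tj. Keep siblings at 18°C to check for leakiness, and confirm hits with a second hairpin. Check your vectors too: VALIUM20 works well alone, whereas the long hairpins in VALIUM1 or VALIUM10 may need UAS-Dicer-2.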